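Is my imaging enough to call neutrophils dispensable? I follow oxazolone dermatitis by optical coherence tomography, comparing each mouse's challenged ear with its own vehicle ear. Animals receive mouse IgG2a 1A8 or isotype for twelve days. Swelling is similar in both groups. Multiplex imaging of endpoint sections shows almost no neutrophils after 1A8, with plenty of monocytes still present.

Not yet, because monocytes may have increased. Murinized 1A8 can raise them in blood and inflamed skin, possibly replacing the neutrophils' contribution. Pairing ears cannot control for that.

Count both populations per fixed section area and per microliter of blood, without relying on Ly6G, and compare with challenged isotype mice. If monocytes rose, repeat with rat 1A8 and its own control before interpreting the swelling. It depletes less efficiently, so verify both substantial neutrophil loss and unchanged monocytes. Evidence on the rise is sparse, so let your counts decide.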